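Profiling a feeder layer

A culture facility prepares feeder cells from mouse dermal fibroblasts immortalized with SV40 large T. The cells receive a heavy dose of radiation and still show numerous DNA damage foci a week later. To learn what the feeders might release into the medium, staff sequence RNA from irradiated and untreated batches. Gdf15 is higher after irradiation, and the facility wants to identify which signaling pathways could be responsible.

Keep p53 among the leading candidates. Striking it off because the cells express large T confuses inhibition with genetic loss. Strong, persistent damage can induce p53 targets in such fibroblasts, and Gdf15 is one of those targets.

Verify first that the line retains Trp53. Then sort the transcriptome by evidence of induction and assess enrichment of the Hallmark p53 set and a senescence set. Expect Cdkn1a and probably Mdm2 to accompany Gdf15. Their agreement matters because Cdkn1a and Gdf15 also respond to other stresses. Establish the size of each change by quantitative PCR against untreated batches, and use a colony assay to reveal dividing survivors that could dilute it. Complete these checks before attributing any missing secreted factor to large T, and confirm important absences in primary feeders.

The expectation comes from limited evidence on telomere uncapping, so its extension to radiation needs this verification. A coordinated increase implicates p53, although demonstrating dependence requires a matched line lacking it. Human feeders must be assessed separately.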